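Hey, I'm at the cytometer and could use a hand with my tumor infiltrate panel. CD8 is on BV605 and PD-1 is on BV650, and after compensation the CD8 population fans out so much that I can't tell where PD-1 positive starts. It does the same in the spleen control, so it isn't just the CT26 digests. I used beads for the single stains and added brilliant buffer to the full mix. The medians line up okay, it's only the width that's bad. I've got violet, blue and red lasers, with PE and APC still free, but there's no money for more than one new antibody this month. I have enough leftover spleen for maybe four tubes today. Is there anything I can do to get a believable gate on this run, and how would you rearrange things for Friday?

This is almost certainly spillover spreading from BV605 into BV650, which compensation and brilliant buffer can't remove. A PD-1 fluorescence-minus-one (FMO) control should give you a defensible gate today. I'd use your four spleen tubes like this:

- Stain the FMO with everything except PD-1, keeping CD8 at the concentration used on the tumors.
- Run a matching full stain.
- Stain CD8 alone. The same fan here confirms BV605 as the source.
- Try a full stain with a quarter as much CD8, since a dimmer signal spreads less.

Plot PD-1 against CD8 on biexponential axes and gate along the FMO's upper edge, leaving about 0.5% above it. If any unstained digest remains, make an FMO from that too, because its background differs. Don't adjust compensation to narrow the fan. CT26 infiltrates usually contain plenty of PD-1 bright CD8 cells, which should clear the gate, but dim ones will be undercounted.

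For Friday, buy PD-1 on APC in the same clone. It is bright, uses a different laser and receives little spread from BV605. PE is also good, particularly if you have Alexa Fluor 700 or APC-Cy7 on the same cells. Titrate it, make a new single stain and set aside pooled digest for an FMO. If it doesn't arrive in time, use the lowest CD8 concentration that still separates cleanly.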